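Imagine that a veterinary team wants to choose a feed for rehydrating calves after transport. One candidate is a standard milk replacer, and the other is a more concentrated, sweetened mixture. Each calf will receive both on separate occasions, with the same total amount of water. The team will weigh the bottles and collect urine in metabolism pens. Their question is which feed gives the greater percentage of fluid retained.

Before we calculate anything, let us follow the water. It goes in at the mouth, and some comes out as urine. The familiar expression, (intake − urine)/intake, stops there. A calf could pass a puddle of liquid faeces, and this expression would count every drop as retained.

Why worry about that with a milk feed? Carbohydrate that escapes absorption holds water in the bowel. In human runners after prolonged exercise, flavoured milk is partly malabsorbed and sometimes causes diarrhoea. That does not tell us what these feeds will do in calves, so the team has to find out in its own animals. The gap in the arithmetic, though, is the same in any species.

You may object that every calf is its own control. That helps only if it loses equal faecal water on both feeds. If one feed loosens the faeces more, the error goes with that feed and survives the pairing.

So here is the procedure. First, collect faeces separately from urine, over exactly the same hours. Note each defecation, its consistency and its approximate mass, and write zero for a calf that passes nothing. Second, work out within each calf how much urine the apparently better feed saves. Third, work out how much additional faeces that same feed produces. Fourth, put the two average differences side by side.

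Wet mass is only a rough guide to water. To measure the water, weigh the whole collection, dry a well-mixed sample to constant mass, and multiply the total by the fraction lost. Then use (intake − urine − faecal water)/intake.

With no faecal records, the team has only an upper bound on retention. With records showing little extra faeces beside the urine saved, it can accept the urine ranking. If the two are comparable, it should name no winner until faecal water has been subtracted.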